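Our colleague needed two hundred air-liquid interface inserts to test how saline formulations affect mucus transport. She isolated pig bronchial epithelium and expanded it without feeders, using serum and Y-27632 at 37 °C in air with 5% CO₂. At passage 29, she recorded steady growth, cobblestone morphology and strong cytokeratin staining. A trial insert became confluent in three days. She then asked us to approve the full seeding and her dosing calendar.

The full seeding should wait, because these cells are unlikely to last until dosing. Pig airway cells expanded this long at ambient oxygen almost always round up and detach within about two weeks of airlift. None of her checks, including initial confluence, predicts that failure. Neither low oxygen nor Y-27632 during differentiation prevents it.

The essential change is to expand at 2% O₂. Air seems natural for airway tissue, but the flasks propagate basal cells, whose niche may hold less oxygen. She should rebuild the supply as follows.

1. Isolate fresh cells and keep them from the outset in a humidified 37 °C incubator with 2% O₂, 5% CO₂ and balance nitrogen.
2. Culture them on collagen I in 3:1 DMEM:F12 containing 10% serum, standard cFAD supplements and 10 µM Y-27632. Mixed shapes are normal until passages 10 to 13. Freeze vials along the way.
3. Plate inserts at 200,000 cells/cm². Once they are confluent, after two to four days, feed differentiation medium only from below.
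4. Differentiate at ambient oxygen with Y-27632 retained, since late-passage layers usually develop gaps without it.
5. Before scaling up, follow pilot inserts from each donor at the intended passage for at least three weeks, with and without inhibitor. Calculate resistance as (sample ohms − blank ohms) × membrane area in cm². Good cultures can hold above 1,000 Ω·cm², whereas detachment or a return to baseline by day 14 signals failure.
6. Stain separately for cilia and mucins. Mucus transport needs both, and even successful late cultures differentiate less than early ones.

Those pilots matter because support for this approach comes from one laboratory with few replicates, and 2% is a starting point rather than a proven optimum. She can fix the dosing calendar once the pilots hold together and move mucus.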